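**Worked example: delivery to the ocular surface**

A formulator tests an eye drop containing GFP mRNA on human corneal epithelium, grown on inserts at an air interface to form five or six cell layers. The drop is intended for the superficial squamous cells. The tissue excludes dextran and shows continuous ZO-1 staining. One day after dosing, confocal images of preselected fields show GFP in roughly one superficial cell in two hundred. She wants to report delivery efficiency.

Scoring the uppermost layer is correct here. That approach misleads in cultures meant to be one cell thick, where stray unpolarized cells can lie on a sealed sheet and account for most rare positives. Such cultures require side views, separate tallies and checks for extrusion. This tissue, however, was grown to be stratified, and its outermost cells are the differentiated target. Excluding them would discard real delivery. She should calculate 100 × positive superficial cells / all superficial cells scored and report about 0.5%, together with the variation between inserts.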